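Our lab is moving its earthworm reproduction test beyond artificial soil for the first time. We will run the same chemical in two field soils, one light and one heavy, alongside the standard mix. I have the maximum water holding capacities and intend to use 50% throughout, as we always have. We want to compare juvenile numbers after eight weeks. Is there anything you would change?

Yes, equalize matric potential instead. The customary 40–60% works for artificial soil, but heavy soil binds water so tightly that even 60% can mean around −1,600 hPa, where cocoon laying may stop.

Put a tensiometer in your standard mix at 55% and expect about −40 hPa (pF 1.6). Start the light soil at 70% and the heavy one at 75%, let them equilibrate, and adjust until the readings agree. You will probably finish at 65–80%. Dose before the final watering.

Few soils underpin this target, so verify that your controls reproduce comparably.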